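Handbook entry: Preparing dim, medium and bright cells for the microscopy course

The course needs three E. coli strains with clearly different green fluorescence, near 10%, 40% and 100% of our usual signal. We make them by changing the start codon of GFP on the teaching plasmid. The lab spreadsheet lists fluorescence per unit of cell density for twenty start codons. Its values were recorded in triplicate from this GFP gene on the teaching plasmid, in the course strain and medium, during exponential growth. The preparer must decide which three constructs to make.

The spreadsheet was measured on the very gene that will be expressed, in the same plasmid, host and medium. Start-codon strengths can shift severalfold and change order when carried to a different coding sequence, probably through mRNA folding and nearby alternative starts. That situation calls for randomizing the new gene's start and screening. Here the sequence around the codon is unchanged, so choose directly from the spreadsheet.

1. Take the standard start as the bright reference. Divide each background-corrected value by the reference value, so that the entries are on the same scale as the targets.
2. Pick the codons closest to 0.1 and 0.4. Prefer entries whose replicates agree, because students need strains that are reliably distinct.
3. Introduce each codon by site-directed mutagenesis, leaving the rest of the plasmid as it is. This reproduces the constructs that the numbers describe.
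4. Transform the course strain and sequence the promoter and gene, because a stray mutation could alter brightness.
5. Grow three colonies of each construct to exponential phase in the course medium, alongside cells with an empty vector. Matching the recorded conditions keeps the readings comparable, and the empty vector shows how much the cells fluoresce by themselves.
6. Subtract the medium blanks, divide fluorescence by cell density, and subtract the empty-vector value. Compare the resulting ratios with the spreadsheet as a routine check for swapped tubes.
7. View all three strains at one exposure. The dim cells should be visible and the bright cells should not saturate the camera, since the class will compare them at fixed settings.
8. Freeze labeled glycerol stocks, so that next year's preparer can start from verified strains.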